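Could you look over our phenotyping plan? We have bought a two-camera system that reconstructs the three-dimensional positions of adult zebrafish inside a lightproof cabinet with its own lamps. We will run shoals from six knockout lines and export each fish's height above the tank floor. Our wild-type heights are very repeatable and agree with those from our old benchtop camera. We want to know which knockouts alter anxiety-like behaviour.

Normally you would validate the cabinet with wild types and record everything there, but wild types can behave alike in settings that change mutants drastically. Enclosure can erase severe bottom-dwelling in one line and reveal surface-dwelling in another.

Record every line both inside the cabinet and uncovered in the middle of the room, using fresh shoals and matching tank, water depth and brightness. Convert heights to occupancy of each third, calculate mutant minus wild type in each setting with shoals as replicates, and compare those differences. Evidence for masking is narrow, so this also checks whether it affects your lines.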